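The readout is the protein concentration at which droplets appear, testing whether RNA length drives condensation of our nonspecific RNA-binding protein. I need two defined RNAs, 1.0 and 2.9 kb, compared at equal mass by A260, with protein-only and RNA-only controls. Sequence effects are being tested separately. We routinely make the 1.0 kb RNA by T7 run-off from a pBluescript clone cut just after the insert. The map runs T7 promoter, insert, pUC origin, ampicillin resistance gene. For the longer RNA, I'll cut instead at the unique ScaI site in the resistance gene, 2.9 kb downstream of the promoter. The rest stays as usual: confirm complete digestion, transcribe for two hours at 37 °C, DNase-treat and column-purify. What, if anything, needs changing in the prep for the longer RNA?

ScaI leaves blunt ends, so the spurious initiation associated with 3′ overhangs is not a concern. A length of 2.9 kb is well within the reach of T7 polymerase, and confirming complete digestion deals with overlong products from circular template.

The new cut also changes what the polymerase must cross. The extra 1.9 kb includes the pUC origin, which encodes the replication primer RNA II and, on the opposite strand, the small regulator RNA I. In pBluescript, a polymerase travelling from the insert through the origin towards the resistance gene moves in the RNA I direction. It therefore transcribes the RNA I terminator, a hairpin followed by a run of uridines. T7 polymerase can stop at bacterial terminators of this kind, although the efficiency depends on sequence and conditions. The reaction thus risks yielding both full-length RNA and a shorter species of roughly 2 kb.

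Nothing in the usual workflow would detect or remove that species. DNase destroys only the template, a cleanup column retains both RNAs, and A260 counts their nucleotides alike. The nominal 2.9 kb sample could have the correct mass but a lower average length, which could understate the effect of length on the droplet threshold. Neither the protein-only and RNA-only controls nor the separate sequence tests would correct this.

Because the comparison requires defined lengths, the prep needs a size-selection step. Keep the ScaI digest and transcription conditions, then resolve the products on a denaturing gel and recover the 2.9 kb band, confirming that it is intact before quantifying by A260. Put the 1.0 kb RNA through the same purification so that handling does not differ between the samples.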